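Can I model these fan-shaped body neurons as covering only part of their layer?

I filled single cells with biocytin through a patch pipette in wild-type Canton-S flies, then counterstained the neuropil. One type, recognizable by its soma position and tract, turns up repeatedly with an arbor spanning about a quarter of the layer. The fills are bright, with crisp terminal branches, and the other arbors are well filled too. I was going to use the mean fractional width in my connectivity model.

Yes, go ahead. Repeated partial arbors need independent confirmation when they all come from one genetic driver line, since the driver may have altered their growth in every animal. Your cells grew in wild-type flies and were labeled only at the time of recording, so that shared cause is absent. Bright fills with crisp terminals also argue against missed branches, and occupying part of a layer is normal for columnar neurons. Divide each arbor's width by the layer's width, report the mean, spread and number of animals, and use those values in your model.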